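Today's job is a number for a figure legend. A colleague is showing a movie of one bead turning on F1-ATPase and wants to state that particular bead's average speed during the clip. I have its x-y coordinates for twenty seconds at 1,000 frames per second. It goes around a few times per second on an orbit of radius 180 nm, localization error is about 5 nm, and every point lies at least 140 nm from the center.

This track never comes near its center, and the legend describes only this bead. I would turn to directional spectra for a population mean, where keeping clear circles can favor slow motors and angle tracking of the remaining blobs loses turns. Here there is no population to misrepresent and no false center crossing, so ordinary angle tracking is right. I will fit the center (xc, yc), calculate atan2(y − yc, x − xc) for each frame and unwrap it. Dividing the net angle by 2π and by twenty seconds gives revolutions per second.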